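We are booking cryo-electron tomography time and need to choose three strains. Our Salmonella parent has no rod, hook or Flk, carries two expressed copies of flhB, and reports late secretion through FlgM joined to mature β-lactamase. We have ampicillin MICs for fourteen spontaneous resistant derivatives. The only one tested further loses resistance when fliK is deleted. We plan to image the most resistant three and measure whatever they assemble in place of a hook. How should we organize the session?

Hold the booking until you know how each strain exports the fusion, because there may be no new structure to see.

Duplicating flhB hides the common recessive mutants and leaves rare ones. Perhaps half can be prl alleles of secY, which let Sec carry a protein that has no signal peptide. Ranking by MIC could therefore fill your session with strains whose flagellar switch never flipped.

1. Make a fliP deletion derivative of all fourteen. Drop those that stay resistant from the imaging list, and check them for secY changes or a flgA signal peptide fused to the reporter.
2. Sequence fliQ, fliP and fliR in the others.
3. In those strains, remove fliK and restore flk separately. Either should stop late export in a pore mutant.

Your FliK-dependent isolate is no evidence of a substitute hook. A partly impaired pore lets FliK act on FlhB without one, probably by delaying its passage, although that delay is only inferred. Save the microscope for flagellar isolates that remain unexplained after genome sequencing.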